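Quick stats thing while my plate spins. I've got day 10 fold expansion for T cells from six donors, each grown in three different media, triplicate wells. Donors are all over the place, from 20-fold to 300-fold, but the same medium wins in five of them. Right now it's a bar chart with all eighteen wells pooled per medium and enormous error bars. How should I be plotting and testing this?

Plot each donor separately on a log axis, and run a paired analysis on the log values. Your n is six donors. Pooling eighteen wells treats technical replicates as independent and lets donor variation bury the effect of the medium.

1. Log-transform each well's fold expansion, then average the triplicates to get one value per donor per medium. Growth is multiplicative, so this makes 20 versus 40 count the same as 150 versus 300.

2. Put the three media along the x axis, with one dot per donor and a line joining each donor's three dots. Label the log axis in actual fold expansion and give each donor a colour. A consistent winner will show as lines rising together.

3. Run a repeated-measures one-way ANOVA on the logs, matched by donor, followed by Tukey's comparisons. In Prism, use a column table with six rows and three columns, and keep the Geisser-Greenhouse correction on. Use Dunnett's instead if the plan was always to compare two new media against your standard. If a donor is missing a condition, use a mixed-effects model with donor as a random effect.

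4. Back-transform the differences and their 95% confidence intervals into ratios. A log10 difference of 0.30, for example, means twice the expansion, which tells readers more than the p value.

5. Consider a second panel showing each donor's ratio to your standard medium, with the geometric mean, its confidence interval and a reference line at one. This often makes the clearest slide.

Friedman's test is the alternative if the log differences look badly skewed, but it has little power with six donors. Five wins out of six may not reach significance either way, so report the interval regardless.

Keep the donor who disagrees unless you find a technical fault. If that donor's triplicates are tight, check starting viability and CD4:CD8 ratio, as the different preference may be real.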